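On the coat protein Sec24 there's a small, positively charged pocket that selects cargo for transport vesicles. The drug 4-phenylbutyrate binds there weakly. So does acetate, which standard assay buffers supply in abundance, possibly making the drug's effect look too small. The general point is that we may call something a buffer, but the molecules don't respect our job descriptions.

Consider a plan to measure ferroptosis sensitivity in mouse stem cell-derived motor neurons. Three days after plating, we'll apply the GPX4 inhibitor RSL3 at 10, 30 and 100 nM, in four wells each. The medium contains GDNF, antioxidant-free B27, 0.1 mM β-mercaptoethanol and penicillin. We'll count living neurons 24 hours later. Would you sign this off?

Look at the proportions. Once again a routine component dwarfs the test compound in every sample, and what it lacks in potency it can make up in quantity. For acetate, read β-mercaptoethanol, or BME. For the underestimated drug, read RSL3. We risk counting plenty of survivors and declaring vulnerable neurons resistant. I'm not claiming competition for a pocket here. The proposed explanation is radical scavenging, and even that is unconfirmed.

You may object that BME supplies cysteine, while RSL3 strikes downstream. It can protect anyway, and choosing antioxidant-free B27 doesn't remove it. Since the effect doesn't hold in every laboratory, you must look for it in your own cells.

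So give the plan two arms from one differentiation, with and without BME. Change the medium completely, and match the drug dilutions to each arm. Check that vehicle-treated neurons tolerate the change, and normalise each arm separately. Widen the doses to twofold steps from about 2 µM to below 1 nM. Report protection as the ratio of the two EC50s, and judge sensitivity from the curve without BME.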